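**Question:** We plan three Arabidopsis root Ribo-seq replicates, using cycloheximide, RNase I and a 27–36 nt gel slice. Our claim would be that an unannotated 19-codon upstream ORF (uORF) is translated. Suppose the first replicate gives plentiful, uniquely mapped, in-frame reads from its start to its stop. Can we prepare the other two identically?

**Best answer:** You're selecting fragments by size, and that can distort a comparison whenever one region loses a larger share than another. Your slice omits the 21–25 nt footprints of ribosomes with vacant A-sites, which occur even with cycloheximide. These can cluster near start codons, so a short uORF probably looks underoccupied beside its main ORF. Labs' results are mixed, and anyone reporting that ratio should collect 20–38 nt and check.

Your claim, though, involves no ratio. Abundant in-frame long footprints would be evidence of translation however many short ones stayed in the gel. Prepare the other two with the same slice, and confirm that the reading frame and boundaries reproduce.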